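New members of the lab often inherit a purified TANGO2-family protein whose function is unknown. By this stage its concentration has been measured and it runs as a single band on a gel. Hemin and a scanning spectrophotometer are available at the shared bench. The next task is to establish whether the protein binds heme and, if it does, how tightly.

1. Reserve six hours before attempting any titration, because ferric hemin can take more than four to produce a Soret peak.
2. Prepare paired mixtures containing 10 µM each of protein and hemin. Supplement one with 5 mM fresh DTT, which can give a faster, stronger response.
3. Incubate in darkness beside matching single-component controls, as DTT itself can change heme.
4. Record hourly spectra, subtract the buffer-corrected controls, and follow 412 nm. Find the plateau yourself, since timing is poorly established across this family.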